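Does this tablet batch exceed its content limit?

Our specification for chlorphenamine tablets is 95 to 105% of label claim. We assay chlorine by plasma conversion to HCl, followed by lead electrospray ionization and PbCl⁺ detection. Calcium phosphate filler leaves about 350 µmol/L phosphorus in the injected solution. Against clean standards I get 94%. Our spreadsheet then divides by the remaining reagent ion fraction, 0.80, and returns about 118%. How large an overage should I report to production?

You have not established an overage. The spreadsheet assumes that losing a fifth of the reagent ions costs a fifth of the PbCl⁺, but for lead in phosphate the true cost is typically around a third of that.

Those ions become PbH₂PO₄⁺, which probably goes on reacting with HCl because lead has a strong affinity for chloride. Aqueous formation constants are a handy guide here: look for a first chloride log K above 1 and greater than the nitrate value. An unselective metal such as barium lacks this tolerance.

Make up your chlorphenamine standard both clean and with 350 µmol/L phosphorus. Inject replicates, subtract the corresponding blanks, and divide the phosphate response by the clean response. Then divide your 94% by that ratio. If the ratio were 0.94, for example, the content would be 100%, comfortably within specification.

Do not release the batch on that illustration. The mechanism is inferred, and the expected size rests on simple model solutions. Verify your measured factor by spike recovery in the tablet extract, and then compare the corrected content with the limits.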